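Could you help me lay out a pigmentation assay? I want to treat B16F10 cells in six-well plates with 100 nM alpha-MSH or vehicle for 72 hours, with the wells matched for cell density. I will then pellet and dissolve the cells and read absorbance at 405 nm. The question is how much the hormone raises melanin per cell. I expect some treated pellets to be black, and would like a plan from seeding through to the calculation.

Keep every pellet, including the blackest, because darkening is the response you are measuring.

A black pellet is a reason to start over when B16F10 cells are headed into mice. For at least one stock, injected intradermally into C57BL/6 animals, black cells make smaller tumors by day 12 than gray to white cells. Your cells will be dissolved and never implanted, so that concern does not apply. Dense cultures also darken without added hormone, but your matched controls account for density. Run the assay in the ordinary way.

1. Seed all wells from one suspension, at a density that leaves room for three days of growth. Allow at least three wells per condition and let the cells attach overnight.
2. Add fresh medium containing 100 nM alpha-MSH or the same volume of vehicle. Use the same batch of medium throughout.
3. At 72 hours, record confluence, detach the cells and count each well.
4. Pellet an equal number of cells from each well, wash twice in PBS to remove the medium, and photograph the tubes together.
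5. Dissolve each pellet in the same volume of 1 M NaOH with 10% DMSO. Heat in capped tubes at 80 °C for about an hour, until no pigment particles remain.
6. Prepare synthetic melanin standards and a blank in that solvent, and heat them alongside the samples.
7. Read absorbance at 405 nm. Dilute and reread any sample that lies above the standards.
8. Multiply the concentration from the curve by the lysate volume and any dilution factor, then divide by the number of cells dissolved. This gives cell-associated melanin per cell.
9. Divide the treated mean by the vehicle mean, and repeat on three separate days, treating each day as one replicate.

Go ahead with your current cultures, and include the black pellets in the reported fold change.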